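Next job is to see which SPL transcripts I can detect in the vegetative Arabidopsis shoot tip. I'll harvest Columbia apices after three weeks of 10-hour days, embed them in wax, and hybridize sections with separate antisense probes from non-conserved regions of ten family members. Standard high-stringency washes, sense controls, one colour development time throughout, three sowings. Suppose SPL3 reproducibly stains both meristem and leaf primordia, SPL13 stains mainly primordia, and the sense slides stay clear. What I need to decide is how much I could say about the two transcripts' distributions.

Could the staining reflect sticky tissue or related SPL transcripts? General sticking should also colour the sense slides, and it would not readily give two different, reproducible patterns. Cross-hybridization needs substantial sequence similarity, which non-conserved probes and stringent washes make unlikely. I can therefore take the patterns as real.

Probes differ in efficiency, so I will compare regions within each probe's sections, without ranking the genes by colour intensity. Weak staining need not mean absence.

I can say that both transcripts are present in three-week, short-day Columbia apices, with overlapping but distinct distributions. SPL3 mRNA occurs in both the meristem and leaf primordia, while SPL13 mRNA is concentrated in the primordia.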